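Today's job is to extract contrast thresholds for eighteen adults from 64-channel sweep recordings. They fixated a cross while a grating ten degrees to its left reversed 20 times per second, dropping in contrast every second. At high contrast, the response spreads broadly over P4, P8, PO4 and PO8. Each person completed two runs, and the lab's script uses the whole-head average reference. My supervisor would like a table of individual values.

A hasty switch to a small occipital reference could make these people look less sensitive than they are. Subtracting the mean of Oz, O1, O2, POz and Iz helps when a central grating produces a compact peak at Oz, because the neighbors then share much of the noise and relatively little of the signal. This grating was off to the left, and the response is broad and right-sided. There is no Oz peak to isolate, and moving the cluster rightward would subtract electrodes carrying much the same response. I will keep the whole-head average.

So I repair bad channels, run the usual referencing and average the trial waveforms at each contrast. The 20 Hz amplitude becomes a z-score using the mean and standard deviation at 13–18 and 22–27 Hz. Each person's electrode is the one scoring best across the higher contrasts. Reading downward in contrast, I record the last nonsignificant step for which at least three of the previous four exceed 2.33. The table will include agreement between runs.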